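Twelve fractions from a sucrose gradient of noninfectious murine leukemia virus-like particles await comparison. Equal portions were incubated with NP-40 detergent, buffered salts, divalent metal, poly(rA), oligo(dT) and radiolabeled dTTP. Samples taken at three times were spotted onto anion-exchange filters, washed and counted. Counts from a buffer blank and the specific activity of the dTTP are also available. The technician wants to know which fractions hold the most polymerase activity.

Each count above background represents labeled nucleotide incorporated into DNA, because washing removes free dTTP. If S is the specific activity in counts per minute per picomole and B is the blank, incorporation of n picomoles gives C = B + Sn.

With template and substrate in excess, the enzyme works at a steady rate v, so n = vt. Substitution gives v = (C − B)/(St).

Could a missing ingredient make this rate misleading? That happens when melittin-permeabilized particles copy their packaged RNA within cores. Efficient synthesis then calls for inositol hexakisphosphate and millimolar ribonucleotides, for example 6.7 mM ATP or CTP, and stable cores alone do not suffice. Here, NP-40 frees the enzyme to copy supplied poly(rA), a reaction that needs neither additive. The ordinary calculation therefore stands.

Plot counts against time for each fraction, and divide the slope by S and by the fraction volume represented on each filter. Dilute and repeat any sample whose curve flattens. The largest values mark the activity peak.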